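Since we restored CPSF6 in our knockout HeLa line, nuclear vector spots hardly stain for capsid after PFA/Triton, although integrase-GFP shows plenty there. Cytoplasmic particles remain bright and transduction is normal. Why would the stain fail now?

The CPSF6 you restored is most likely hiding the capsid from your antibody. It binds the capsid lattice, accumulates around particles in the nucleus and draws them into speckles, and PFA crosslinks that coat in place. Cytoplasmic particles stay bright because CPSF6 is mostly nuclear. With plenty of integrase spots and normal transduction, your rescue is probably behaving like wild-type cells.

The quickest test is also the fix, and in HeLa cells either methanol or PF74 is usually enough. For routine staining, add 10 minutes of methanol at −20 °C after PFA, which avoids drugging live cells. To test CPSF6 directly, let the particles reach the nucleus as usual, then add 15 µM PF74 to the live cells for the last 30 to 60 minutes. It competes for the same pocket on capsid and displaces CPSF6. Go straight into 4% PFA for 15 minutes, then 0.5% Triton for 10, and stain as before.

Run knockout and restored cells with PF74 or DMSO, costain for CPSF6, and measure capsid intensity at nuclear integrase-GFP spots using identical settings. If masking is the cause, CPSF6 will leave the spots as capsid staining returns, with little gain in the knockout. PF74 at this dose blocks infection and can open capsids and move them out of speckles, so use the shortest effective pulse, with untreated wells for transduction, cytoplasmic counts, location, capsid integrity and DNA exposure. It may also make nuclear spots disappear, so compare their number with the DMSO control.

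If CPSF6 stays on the spots, your line may overexpress it. Compare it with parental HeLa by western blot, and lengthen the pulse or choose a lower expresser. If CPSF6 leaves but staining remains weak, access may still be limiting, so combine PF74 with methanol. Beyond that, try an antibody to another capsid epitope or citrate heat retrieval. Methanol can dim GFP and heating can destroy its fluorescence, so include anti-GFP.

Real loss of capsid is less likely, and I'd pursue it only if all of these fail, ideally by correlative electron microscopy. For comparing nuclear entry between the lines, omit PF74 and count integrase-GFP spots against a lamin stain in 3D, since particles in knockout cells tend to linger at the envelope and are easily miscounted as nuclear.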